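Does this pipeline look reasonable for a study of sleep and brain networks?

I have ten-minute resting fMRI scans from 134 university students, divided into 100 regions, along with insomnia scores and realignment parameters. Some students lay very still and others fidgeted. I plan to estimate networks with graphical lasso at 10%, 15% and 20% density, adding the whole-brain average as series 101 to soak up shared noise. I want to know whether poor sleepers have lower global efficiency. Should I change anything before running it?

Appending the whole-brain average is the natural choice, since partial correlations condition on every other series. With graphical lasso, though, expect it to leave the link between head motion and your metrics unchanged. Regressing that signal out before fitting does reduce the link. Your densities all fall within about 5–25%, where graphical lasso is sensitive to motion, and the sensitivity fades only in denser graphs. The penalty may suppress the extra node's edges, although that explanation is unproven.

1. Regress out drift, white matter, cerebrospinal fluid and 24 motion terms (six realignment parameters, their previous values, and the squares of both). Motion dependence will survive this, even with censoring.

2. Make the change that matters most. With g as the global signal, fit x = a + b·g + e to each region, before or after temporal filtering, and give graphical lasso the 100 residual series e. Keep a version without this regression, because it can distort group differences and shifts hubs in full-correlation graphs.

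3. Tune each student's penalty to reach matched densities from roughly 2% to 50%. Matching alone will not remove motion effects.

4. At every density, correlate each metric with mean framewise displacement in both versions. Test the difference by bootstrapping students, using the same resample for both. If you still try series 101, check whether it gains edges or alters any regional ones.

5. Fit efficiency ~ insomnia + mean displacement + mean connectivity, where the last term is each student's average pairwise correlation. This works better than adjusting edges beforehand, and doing both brings no clear gain. If insomnia itself makes people restless, adjustment may remove some real effect.

The graphical lasso evidence is thin, so use step 4 to confirm the benefit, especially with heavier motion, different scaling or another estimator. Any remaining association with motion could be partly neural.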